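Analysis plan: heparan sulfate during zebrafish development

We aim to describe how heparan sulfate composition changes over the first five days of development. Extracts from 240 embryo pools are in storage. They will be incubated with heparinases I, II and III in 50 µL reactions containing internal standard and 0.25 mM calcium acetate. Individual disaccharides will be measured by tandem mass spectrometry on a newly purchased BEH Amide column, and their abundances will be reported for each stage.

Disaccharide signals arise when heparinases, aided by calcium, cut the chains and the column separates products of identical mass. The calcium accompanies those products through heating and ultrafiltration. Without EDTA, BEH Amide separation is said to decline quickly, so isomer overlap could be mistaken for developmental change.

All extracts, standards and blanks will therefore be handled as follows:

1. Let digestion finish while calcium is still available, then add 5.6 µL of 25 mM EDTA to reach 2.5 mM. Verify that this exceeds combined calcium and magnesium, including any from the extract.
2. Heat the sealed plate for 10 minutes at 95 °C and spin for 5 minutes at 3,400 × g.
3. Pass the supernatant through 30 kDa regenerated cellulose. Do not substitute polyethersulfone or polypropylene, which can introduce PEG-like polymers.
4. Dilute 1:1 with acetonitrile in glass inserts.

Processed embryo pool will condition the column until separation is steady. Since the protective effect has not been quantified and this matrix needs its own validation, that pool will also be reinjected throughout to monitor retention, width and resolution.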